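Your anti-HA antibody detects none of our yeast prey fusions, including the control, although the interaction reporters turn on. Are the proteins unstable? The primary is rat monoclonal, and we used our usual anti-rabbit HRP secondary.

The secondary is almost certainly the problem, because anti-rabbit HRP will not reliably recognise a rat primary. You need anti-rat IgG HRP. Nothing here suggests instability, and the active reporters indicate that the prey fusions are being made.

You can probably rescue the same membrane without stripping:

- Wash in TBST and reblock for 30 minutes in 5% milk.
- Reapply the anti-HA at the datasheet dilution, for an hour at room temperature or overnight at 4°C.
- Wash, then add anti-rat HRP at about 1:5,000 for an hour. Keep azide out of this step, as it inhibits HRP.
- Wash three times for five to ten minutes and develop.

If you cannot borrow anti-rat, an HRP-conjugated anti-HA or a rabbit anti-HA with your existing secondary will also work.

Should the control stay blank, check transfer with Ponceau and confirm that your prey vector carries HA. Spotting 1 µl of primary on nitrocellulose, then blocking and probing it, quickly tests the secondary and substrate. If those are fine, prepare fresh extracts from log-phase cells by TCA or NaOH/SDS lysis, since yeast proteases can destroy fusions during native extraction. Only if the control appears while particular preys remain absent would I suspect low expression or instability, and even then there may be enough protein to activate the reporters.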